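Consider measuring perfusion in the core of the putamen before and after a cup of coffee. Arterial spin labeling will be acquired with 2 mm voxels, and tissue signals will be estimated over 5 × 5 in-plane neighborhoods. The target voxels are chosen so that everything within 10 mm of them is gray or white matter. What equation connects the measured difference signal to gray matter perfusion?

Signals add by volume, so a voxel's difference signal is ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF, with fractions p and compartment signals m. Beside ventricles or sulci, the cerebrospinal fluid (CSF) term is needed, since omitting it credits that space's signal to tissue.

Here each neighborhood extends only about 7 mm from its center and contains solely tissue. Thus pCSF vanishes throughout, and fitting its coefficient would only bring instability. What remains is

ΔM = pGM·mGM + pWM·mWM.

Solve the 25 equations by least squares, and convert mGM to perfusion as usual.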